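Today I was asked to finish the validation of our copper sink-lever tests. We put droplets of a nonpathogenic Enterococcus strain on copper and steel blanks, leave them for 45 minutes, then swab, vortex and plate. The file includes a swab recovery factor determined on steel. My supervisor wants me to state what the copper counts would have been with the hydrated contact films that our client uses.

The usual move would be to multiply by the recovery factor on file, but that only covers ordinary losses, such as cells trapped in the tip. Steel gives nearly equal counts either way. Copper can give 100–1,000 times more on contact film, most likely because it leaves damaged cells that recover on gel and die under my swab and vortexer. I could promise the client almost clean plates and have them find hundreds of colonies.

So I need a factor for this particular copper. I'll inoculate fresh blanks of both metals and give each method its own equal area, holding the 45 minutes, medium and incubation constant. All the swab liquid gets plated.

Then I'll work out G = mean log10(film count) − mean log10(swab count) for each metal. My multiplier is 10 raised to G(copper), while G(copper) − G(steel) tells me how much is peculiar to copper.

If swabs come up empty, I'll use the detection limit and quote only a minimum gap. Old zeros cannot be converted at all. I'll describe injury as the likely explanation, since these counts won't prove it.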